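Dear student,

It is easy to read a yeast colony's failure on selective medium as proof that it never rebuilt the broken reporter gene it needs there. Yet in some mutants, sequencing finds exactly the expected repair. Why they don't grow is unknown, but counting colonies shortchanges that repair pathway.

Young brain organoids can mislead us too. Their medium may contain no detectable active thyroid hormone, though the broken-up tissue makes it readily. Perhaps the cells keep it or degrade it. In each case we ask the system to do a thing and then advertise it, and a missing advertisement doesn't prove that the thing was never done.

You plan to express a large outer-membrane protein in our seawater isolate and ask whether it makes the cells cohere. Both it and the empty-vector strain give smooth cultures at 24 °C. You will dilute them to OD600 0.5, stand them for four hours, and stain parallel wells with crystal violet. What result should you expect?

You too are relying on an advertisement, so silence will be ambiguous. Cohesion corresponds to the repair or the enzyme, while sinking and coating a well correspond to growth or hormone release. With such smooth cultures, I wouldn't be surprised by matching settling curves, and the staining may match as well. You might then abandon a working adhesin.

Some surface proteins change neither measurement, yet make cells harder to pull apart after packing. I can't predict whether yours does, so supply the contact yourself. Spin 5 mL of each diluted culture at 3,200 × g for five minutes. Leave the liquid on, keep away from the vortexer, and roll at 33 rpm. Read OD600 from the top at 0, 30, 45, 60, 90 and 120 minutes, on three separate days. If your protein holds packed cells together, its tubes should cloud more slowly.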